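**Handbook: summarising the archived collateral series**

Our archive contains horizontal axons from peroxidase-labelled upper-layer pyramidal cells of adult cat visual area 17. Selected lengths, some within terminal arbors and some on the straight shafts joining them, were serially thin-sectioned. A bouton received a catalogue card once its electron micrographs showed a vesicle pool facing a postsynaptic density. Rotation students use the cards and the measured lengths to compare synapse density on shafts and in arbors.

1. **Note what a card represents.** Each documents a bouton with a confirmed synapse. This settles the arithmetic. Shaft swellings counted only under the light microscope need a factor of about 0.55, because close to half are mitochondrial bulges lacking vesicles. Such bulges never received cards, so no factor is needed here.

2. **Sort the cards into shaft and arbor groups.** Keep the cell identity with each, since lengths from one neuron are not independent samples.

3. **Add up the documented synapses at full value in both groups.** Reducing the shaft count would remove nonsynaptic swellings a second time and exaggerate the contrast with arbors.

4. **Divide each sum by the length sectioned.** Include lengths that yielded no cards, because omitting them would raise the density artificially. Express the answer per 100 µm.

5. **Compare the two densities within each cell.** This keeps differences between neurons from obscuring the comparison. Head the table "synapses verified by electron microscopy" so that later users know they can take the figures as they stand.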